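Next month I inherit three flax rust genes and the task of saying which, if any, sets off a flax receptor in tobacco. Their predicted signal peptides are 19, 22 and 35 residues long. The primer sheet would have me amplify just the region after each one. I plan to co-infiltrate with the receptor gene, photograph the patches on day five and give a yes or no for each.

I could end up writing "no" beside the real effector. In tobacco, a rust protein that causes strong necrosis intact can give little or none after losing its predicted signal peptide. The opposite failure occurs in flax, so I want all three genes both intact and trimmed. The 35-residue prediction is unusually long, which earns that gene extra cuts after residues 20, 26 and 32 and at another predictor's site. I'll expand the primer sheet today, use one 35S vector, and answer "yes" wherever any form gives receptor-dependent necrosis.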